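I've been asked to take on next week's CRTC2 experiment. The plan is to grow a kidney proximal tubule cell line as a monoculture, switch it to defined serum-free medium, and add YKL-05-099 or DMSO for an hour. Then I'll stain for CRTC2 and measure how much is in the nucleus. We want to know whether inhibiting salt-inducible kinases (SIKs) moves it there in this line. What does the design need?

My first thought is whether anything upstream could change when I add the drug. In a mouse it could, because YKL-05-099 raises parathyroid hormone (PTH), and PTH itself inhibits SIKs through protein kinase A and frees CRTC2. Results aren't uniform from lab to lab, so with animals I would follow serum PTH against matched vehicle myself, and I'd start with SK-124.

But extra PTH has to come from somewhere, and my dishes hold only kidney cells. With no parathyroid tissue, that route is closed. Assaying or blocking the hormone would tell me nothing, and I can reason from the intracellular pathway. Less SIK activity should mean less phosphorylated CRTC2 and more of it in the nucleus.

That leaves the everyday requirements. I need a concentration series, equal DMSO throughout, similar confluence and a viability check. I'll image with fixed settings and calculate nuclear-to-cytoplasmic intensity across independent cultures.

I'll go ahead with YKL-05-099 against DMSO, and read a dose-dependent nuclear shift as the expected response to SIK inhibition.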